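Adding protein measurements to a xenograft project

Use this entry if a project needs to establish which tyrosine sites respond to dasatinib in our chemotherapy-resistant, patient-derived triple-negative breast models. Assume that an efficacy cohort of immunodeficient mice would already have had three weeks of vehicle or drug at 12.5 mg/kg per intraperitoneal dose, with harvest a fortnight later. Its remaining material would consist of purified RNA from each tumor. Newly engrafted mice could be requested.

Tumors harvested one to three weeks after this regimen still show reduced phosphorylation of dasatinib targets, so frozen tissue from an efficacy cohort would normally be profiled first. Here only RNA remains. It contains no phosphoproteins to measure, and sequencing it would give expression responses that differ from model to model. Run a conventional new cohort.

1. Randomize mice with comparable tumor volumes to dasatinib or vehicle, allowing three to five per arm in each model. Matching keeps size differences from passing as drug effects.
2. Dose, then harvest at a fixed time within a few hours, and record the interval. This captures the tumor while it is exposed to the drug.
3. Flash-freeze at once and lyse under denaturing conditions with phosphatase inhibitors, because phosphorylation changes quickly after excision.
4. Digest the protein and label the peptides with isobaric tags, so that treated and control samples can be pooled and processed together.
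5. Enrich with phosphotyrosine antibodies and then metal affinity. Tyrosine sites are too scarce to cover well without enrichment.
6. Analyze the immunoprecipitation supernatant and use its channel medians to correct loading. Medians from the enriched fraction could erase a broad, real decrease.
7. Compute log2(intensity / mean vehicle intensity) for every site within each model, since baselines differ. Test treated against vehicle, applying Benjamini–Hochberg correction for the many comparisons.
8. Compare important hits with total protein levels, because having less of a protein also lowers its phosphopeptide signal.
9. Look for joint decreases among Src family kinases, their substrates, DDR1 and ephrin receptors, and run kinase enrichment on the decreased phosphoproteins to judge the fit to the drug. Report the responding sites as the acute effect of dasatinib at your chosen harvest time.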